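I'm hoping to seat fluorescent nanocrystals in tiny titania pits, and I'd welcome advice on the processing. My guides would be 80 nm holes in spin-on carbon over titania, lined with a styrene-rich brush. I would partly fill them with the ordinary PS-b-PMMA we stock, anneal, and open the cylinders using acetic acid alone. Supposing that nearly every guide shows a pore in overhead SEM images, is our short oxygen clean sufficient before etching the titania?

Those images won't justify it. With ordinary PS-b-PMMA, acid alone leaves many pores blind even in flat films. Also, the acid-cleavable version leaves a plug tens of nanometers thick when underfilled into brushed 75 nm carbon holes on TEOS oxide. That figure can't be assumed for your polymer on titania, but any comparable residue would outlast a short clean and leave pits shallow or missing.

Before setting a time, have several acid-treated holes cross-sectioned by transmission electron microscopy, together with a template carrying only brush. Compare several pores, since their depths could differ.

If just a thin brush layer covers the floors, use your existing clean. If both specimens show thick deposits, improve the brush rinse and section again. If only the copolymer specimen does, divide the thickest residue by the in-hole rate of a directional oxygen etch and add overetch. Work out how much polystyrene and carbon that exposure will remove. If enough remains to mask the titania etch, proceed with that time. Otherwise, revise the mask before committing your substrates.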